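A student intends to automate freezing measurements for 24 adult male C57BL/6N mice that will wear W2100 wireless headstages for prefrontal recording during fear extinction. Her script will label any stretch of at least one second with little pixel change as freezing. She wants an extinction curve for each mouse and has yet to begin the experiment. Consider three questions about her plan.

1. What would the script get wrong?

Such mice prop this device on floors or walls, nose down or head tilted. Resting then resembles freezing, and both get counted.

2. What should precede coding?

She should film three or four implanted, unconditioned mice side-on through full, counterbalanced sessions with and without it, comparing propping and immobility. If either increases, lighter or supported hardware might help, and needs the same test.

3. What if the postures persist?

She should leave those mice unscored and obtain extinction curves from a separate cohort without headstages.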